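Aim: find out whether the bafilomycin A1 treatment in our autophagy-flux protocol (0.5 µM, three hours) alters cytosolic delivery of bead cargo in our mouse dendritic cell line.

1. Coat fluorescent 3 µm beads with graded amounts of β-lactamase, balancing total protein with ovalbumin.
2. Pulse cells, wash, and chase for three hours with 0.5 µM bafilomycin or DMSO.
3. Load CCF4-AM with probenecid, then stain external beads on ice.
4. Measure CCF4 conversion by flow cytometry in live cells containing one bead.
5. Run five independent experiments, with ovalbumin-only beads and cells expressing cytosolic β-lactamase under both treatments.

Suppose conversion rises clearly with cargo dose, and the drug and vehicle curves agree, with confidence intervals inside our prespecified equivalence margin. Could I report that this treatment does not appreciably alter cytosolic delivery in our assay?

Matching curves are only informative if the assay could have shown a difference, so saturation is my first question. β-lactamase is catalytic, and a little cytosolic enzyme can eventually convert much of a cell's CCF4, hiding changes in delivery. Here, though, conversion rises clearly with cargo dose. The readout therefore responds to the amount of enzyme over the tested range, and an appreciable change in delivery should shift the curve. Balancing with ovalbumin keeps total protein from explaining that response.

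Next I wonder whether bafilomycin could distort the reporter by changing dye loading, retention or cell health. Ovalbumin-only beads establish background under both treatments, while cells expressing cytosolic β-lactamase would expose a substantial failure of loading or cleavage. Live-cell gating limits contributions from leaky cells. Altered uptake is also an unlikely explanation, because the drug arrives after the pulse, analysis is restricted to cells with one bead, and external beads are identified by staining.

The subtler possibility is that raising phagosomal pH protects the enzyme from degradation while also reducing its escape, so the effects cancel. This experiment cannot separate those steps, which would matter for a claim about membrane translocation itself. But the question concerns how much active cargo reaches the cytosol, and that net quantity would still be unchanged. I also considered whether the drug had time to act. A concentration of 0.5 µM is ample for rapid V-ATPase inhibition, and the dose and duration match the very treatment being asked about.

Finally, the inference rests on confidence intervals falling inside a prespecified margin, so it provides positive evidence that any difference is small.

I'm fairly confident that the risk of a concealed, appreciable effect is low, and I would go ahead as planned. I would report that three hours of 0.5 µM bafilomycin does not appreciably alter cytosolic delivery of this bead cargo in this assay, within the stated equivalence margin.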